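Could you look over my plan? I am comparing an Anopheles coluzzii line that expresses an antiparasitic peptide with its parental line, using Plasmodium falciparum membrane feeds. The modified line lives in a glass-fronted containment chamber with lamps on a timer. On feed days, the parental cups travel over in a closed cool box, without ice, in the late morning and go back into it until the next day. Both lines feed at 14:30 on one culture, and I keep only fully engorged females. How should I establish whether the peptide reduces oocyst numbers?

The usual approach is to match feeding time, select engorged females and credit any difference to the line, but that leaves your parental mosquitoes in the dark while the others are lit. In this species, darkness from a few hours before the meal until the next morning increases both the proportion infected and the oocyst load, even when meals are similar in size. Your peptide could appear protective while doing nothing.

The most important change is to handle both lines alike. Put age-matched, uniformly reared females in identical opaque boxes at 11:30, feed them under foil, and box them for about 18 hours afterwards. Then return them all to a 12:12 cycle. House both lines in the containment chamber if you can. If you need two locations, put both lines in each, and log temperature and humidity inside the boxes.

Next, find out how much light matters in your hands. Divide one parental cohort, fed on one culture, between dark and lit cups in the same incubator. Repeat over several feeds and compare meal sizes in a subsample, for example by midgut red cell counts. This is worthwhile because the evidence rests on one colony and parasite strain in one laboratory, and the mechanism is unknown.

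Analyse infection status with a binomial model and counts with a negative binomial model, allowing zero inflation if needed. Use line as a fixed effect, add lighting where you varied it, and treat feed and cup as random. Check the direction within every feed. Any runs already done with only the parental line boxed need repeating, since line and lighting are inseparable there.

Finally, look for parental controls with at least 50% prevalence and five oocysts per midgut. Report those figures with 100 × (1 − treated/control) for both outcomes, because prevalence levels off as loads rise.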